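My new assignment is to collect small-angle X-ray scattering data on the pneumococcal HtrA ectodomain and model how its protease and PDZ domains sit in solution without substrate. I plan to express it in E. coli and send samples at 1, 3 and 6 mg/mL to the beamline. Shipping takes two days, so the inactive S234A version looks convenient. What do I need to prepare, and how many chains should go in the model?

Before anything else, I need to size the active wild type next to S234A, because that decides which sample is worth modeling. The wild-type ectodomain elutes as a monomer, but the mutant gives a hexamer peak as well, even with no substrate added. Scattering would be badly affected: at equal mass concentration, a hexamer contributes about six times the forward intensity of a monomer. A mixture could even average out near the trimer mass that I would expect from other HtrAs.

I can purify the wild type without inactivating it, since its activity in vitro is low. I'll check that it cleaves a test substrate and remains intact on a gel, including after two days at shipping temperature. Then both proteins go over one calibrated column in my scattering buffer, at matched loads covering 1 to 6 mg/mL, allowing for dilution on the column. I'll reinject each peak to see whether the species interconvert and use light scattering or ultracentrifugation for any doubtful mass.

Could I just collect the mutant's monomer peak? It might redistribute, and the mutation shifts NMR signals across the protease domain and into the PDZ domain, so I can't take a normal domain arrangement for granted.

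If only the mutant has an early peak, explaining it is optional. It might reflect altered coupling between the domains, or perhaps assembly around E. coli peptides. Given spare time, I'd look for peptides by mass spectrometry, strip and refold the protein, and size it before and after adding substrate. I can't count on that treatment to restore wild-type behavior, so my reference stays the same.

If the profiles match, S234A can serve for assembly measurements under those conditions. If they differ, as I expect, I'll ship the wild type, take the chain count from it, and present the model as the resting soluble ectodomain.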